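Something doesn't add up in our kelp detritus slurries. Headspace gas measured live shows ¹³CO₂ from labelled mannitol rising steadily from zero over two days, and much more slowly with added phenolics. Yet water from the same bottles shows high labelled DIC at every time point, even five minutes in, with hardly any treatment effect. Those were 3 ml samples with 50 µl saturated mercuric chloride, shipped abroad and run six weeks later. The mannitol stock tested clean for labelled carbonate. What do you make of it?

Most likely, leftover mannitol became CO₂ after sampling, so trust the headspace trends. Even your generous mercury dose can fail, possibly because sulfide and kelp organics bind it, letting survivors respire for six weeks and hide the inhibition. Also ask whether the lab used acid alone, since persulfate would oxidise mannitol.

To check, poison unlabelled slurry water as before, add labelled mannitol, and measure immediately and over several weeks alongside sterile-filtered duplicates. A rise only in unfiltered vials means survivors, a rise in both suggests chemical oxidation, and an immediate signal implicates the analysis.

Next time, filter at 0.2 µm into sterile, gas-tight vials and refrigerate. Failing that, acidify with phosphoric acid in sealed, helium-flushed vials, equilibrate, and ship only the transferred gas, treating standards identically. Use a fume hood in case of H₂S. Also freeze an unpoisoned aliquot at every time point, measure its labelled mannitol, and reject vials with more excess ¹³C than mannitol loss can explain.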